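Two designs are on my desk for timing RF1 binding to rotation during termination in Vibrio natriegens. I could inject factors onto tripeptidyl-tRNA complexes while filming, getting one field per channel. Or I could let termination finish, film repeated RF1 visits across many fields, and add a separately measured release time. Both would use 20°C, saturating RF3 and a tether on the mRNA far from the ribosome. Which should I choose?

Surface attachment is the standard objection, but a distant mRNA tether leaves both subunits free to turn. The larger issue is that the second design gets its numbers from molecules that have done the job before. It assumes they keep no trace of having done it. If a slow change occurs once and persists, collecting more repeats just sharpens an estimate that lacks it.

My many fields would contain only veteran ribosomes, so I could end up precisely and wrongly claiming that this organism terminates unusually fast.

I have grounds for suspicion from E. coli. There, real termination with RF1 is followed by an activation step before rotation, around 30 s at 20°C for peptides this short. It isn't peptide release, extra RF3 doesn't shorten it, and rebinding ribosomes don't repeat it, so the additive estimate falls about tenfold short. With the cause unknown, I can't say whether Vibrio shares it.

I'll take the injection design, which can answer that too. Without recycling factor, RF1 should revisit the same ribosomes after their first round. I'll hold the temperature steady, film for six minutes at 10 frames per second, and aim for 300 s dye lifetimes. Then I'll compare the first wait with the later waits plus release time. Only if they agree will I use the many-field method.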